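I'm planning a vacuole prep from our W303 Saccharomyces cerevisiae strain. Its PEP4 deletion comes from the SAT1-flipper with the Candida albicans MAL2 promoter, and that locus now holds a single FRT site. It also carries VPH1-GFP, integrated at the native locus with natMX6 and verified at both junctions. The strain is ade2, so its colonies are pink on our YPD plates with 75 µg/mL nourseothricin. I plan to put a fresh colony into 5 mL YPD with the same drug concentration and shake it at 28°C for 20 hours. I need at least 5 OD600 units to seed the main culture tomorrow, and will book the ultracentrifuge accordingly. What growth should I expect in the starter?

You need 5 OD600 units from 5 mL, so the starter only has to reach an OD600 of 1. The first thing to settle is whether the strain can grow in the drug.

The single FRT site at PEP4 means the SAT1 cassette has been excised, taking its nourseothricin resistance with it. However, natMX6 at VPH1 supplies resistance to the same drug from its own constitutive promoter. The MAL2 promoter drove the recombinase and left with the cassette, so glucose regulation is irrelevant. Your colonies already grow at 75 µg/mL, and I see no reason for that protection to fail in the same medium without agar.

Next, could the optical density flatter the culture? The instrument registers any light that fails to reach the detector, so pigment could in principle be counted as cells. But the ade2 pigment absorbs mainly at shorter wavelengths, and scattering by cells should dominate at 600 nm. GFP contributes essentially nothing there. Pink colour does indicate that adenine becomes limiting, but in YPD that generally happens at densities well above the one you need. Loss of Pep4 matters chiefly during starvation and should cost little in rich medium.

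Now we can estimate the timing. An ordinary fresh colony supplies a few million cells or more, giving a starting OD of roughly 0.02 to 0.1. Allow two hours of lag and a conservative two hours per doubling at 28°C. Even the lower starting value passes an OD of 1 after six doublings, or about fourteen hours. That leaves six hours to spare, during which growth should continue and then slow as nutrients run down.

I expect a dense, possibly pinkish starter at an OD600 of roughly 4 to 8, giving about 20 to 40 units. The exact density depends on your medium and spectrophotometer, but I am very confident you will exceed 5 units, so go ahead and book the ultracentrifuge. When you seed the main culture, measure a twentyfold dilution, because an undiluted sample that dense will read too low.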